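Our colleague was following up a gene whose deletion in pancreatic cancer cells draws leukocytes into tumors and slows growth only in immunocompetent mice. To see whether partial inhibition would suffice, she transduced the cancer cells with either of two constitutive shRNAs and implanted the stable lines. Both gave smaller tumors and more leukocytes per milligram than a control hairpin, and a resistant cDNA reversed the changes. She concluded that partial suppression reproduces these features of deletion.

Her reading is sound. Matching growth becomes misleading when an inhibitor spreads through the host, where it may deplete leukocytes while slowing tumors by another route. How often that happens is unsettled, with conflicting experience across laboratories, so anyone moving to a drug should check infiltration and immune dependence afresh.

Her hairpins stay inside the cancer cells, just as the deletion does, and host leukocytes are never exposed. Two independent hairpins and a resistant rescue address the ordinary concern about unintended silencing. She should report the knockdown levels, volumes and counts as planned.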